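An ovary researcher would naturally assume that more TEX14-stained bridges means more connections between germ cells. But I read today that this protein accumulates after the bridges form. In fetal mice, it misses about half of the early ones, so mere maturation looks like rising connectivity.

My other reading was on anthers. Weak phloroglucinol staining suggests that they lack lignin, yet they can retain lignin's own fluorescence. The dye mainly reports one residue, and the composition has probably shifted. Both stains make something look missing when it is there in another state.

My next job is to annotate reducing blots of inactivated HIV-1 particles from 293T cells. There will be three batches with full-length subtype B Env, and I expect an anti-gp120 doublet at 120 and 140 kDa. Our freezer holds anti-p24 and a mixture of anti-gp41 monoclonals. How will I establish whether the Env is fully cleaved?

To say "fully", I need to show that an earlier form is gone, and a probe's success on the later form can't tell me that. The mixture could be my TEX14 or phloroglucinol, with gp160 as the young bridge or unstained lignin. Such mixtures can indeed stain free gp41 heavily and miss precursor running at 140 kDa. I would then count uncleaved protein as gp120. The evidence is limited to one clone and, unlike the bridges, it has no explanation.

I'll pencil in "probable gp160" and seek an independent marker. After checking our strain's epitope, I'll use 2F5, against the membrane-proximal external region, at 2 µg/ml, with Env-free particles and a matched amount of known gp160. Even a faint specific signal at 140, with none at 120, would support precursor. I'll disregard a blank if the gp160 control is blank too.

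I'll also see whether GNA lectin prefers the upper band, and whether complete PNGase F digestion leaves anti-gp120 products near 60 and 90 kDa. If these agree, I'll report mixed cleaved and uncleaved Env.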